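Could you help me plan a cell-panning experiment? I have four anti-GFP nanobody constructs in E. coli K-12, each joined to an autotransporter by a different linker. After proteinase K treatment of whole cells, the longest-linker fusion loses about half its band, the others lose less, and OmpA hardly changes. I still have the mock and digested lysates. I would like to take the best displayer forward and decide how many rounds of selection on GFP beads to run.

Settle which construct displays before planning the rounds, because your ranking could reflect envelope damage. A difficult fusion can let protease into the periplasm, where it may remove nearly half of a soluble protein while sparing most OmpA. Your apparent winner could therefore have almost no nanobody available to the beads.

1. Blot the saved lysates for the soluble periplasmic chaperone SurA. Each construct needs its own measurement, since each may damage cells differently.
2. Divide digested by mock signal to obtain F for the fusion and S for SurA, and repeat with independent cultures.
3. Advance only constructs whose F lies clearly below S. If both are near one half, display has not been demonstrated.
4. Stain unpermeabilized cells from those candidates, alongside known displayed and periplasmic controls.

You can approximate the exposed share as 1 − F/S, but this unvalidated formula assumes equal loss of internal fusion and SurA, so do not use it to separate close candidates. If S is low throughout, reduce induction and retest. Then pilot the panning with a linker that passes both checks.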